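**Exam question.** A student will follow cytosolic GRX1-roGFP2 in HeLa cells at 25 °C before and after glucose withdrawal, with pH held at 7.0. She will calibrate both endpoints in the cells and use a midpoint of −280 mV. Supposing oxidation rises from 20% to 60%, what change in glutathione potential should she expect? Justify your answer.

**Model answer.** Starvation might ordinarily confound the measurement by changing pH, but here pH is fixed. More interesting is that a constant belonging to one protein is being used for its derivative, which transfers any difference between them into the calculated values. N-terminal GRX1 appears to lower roGFP2's midpoint to roughly −290 mV, so each of her absolute potentials is probably about 10 mV too oxidizing.

To damage a conclusion, however, that offset must survive into the quantity requested. She wants a difference measured with one construct, so the midpoint cancels on subtraction. Her calculation can proceed unchanged, without a titration. The change is 12.85 × [ln(0.6/0.4) − ln(0.2/0.8)], or about 23 mV in the oxidizing direction.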